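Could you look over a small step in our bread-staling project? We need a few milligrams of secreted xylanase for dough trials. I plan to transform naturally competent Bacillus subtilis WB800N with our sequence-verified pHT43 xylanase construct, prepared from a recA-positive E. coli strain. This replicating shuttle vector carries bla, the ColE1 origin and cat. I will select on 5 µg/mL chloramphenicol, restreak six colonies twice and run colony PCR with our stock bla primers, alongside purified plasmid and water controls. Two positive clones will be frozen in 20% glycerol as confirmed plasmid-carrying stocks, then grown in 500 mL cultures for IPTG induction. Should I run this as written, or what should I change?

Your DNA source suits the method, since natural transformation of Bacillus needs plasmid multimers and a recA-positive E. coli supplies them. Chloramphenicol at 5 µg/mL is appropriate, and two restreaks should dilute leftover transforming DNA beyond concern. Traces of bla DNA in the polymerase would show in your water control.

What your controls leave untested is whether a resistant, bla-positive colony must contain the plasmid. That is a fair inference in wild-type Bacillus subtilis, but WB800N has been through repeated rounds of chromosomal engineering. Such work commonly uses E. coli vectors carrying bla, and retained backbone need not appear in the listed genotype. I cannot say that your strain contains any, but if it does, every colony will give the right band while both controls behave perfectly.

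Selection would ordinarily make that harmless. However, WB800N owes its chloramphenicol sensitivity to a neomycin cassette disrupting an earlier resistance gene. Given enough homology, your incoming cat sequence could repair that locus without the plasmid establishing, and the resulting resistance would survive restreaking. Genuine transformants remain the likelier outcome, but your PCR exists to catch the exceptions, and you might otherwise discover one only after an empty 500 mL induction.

What if the same recombination carried the xylanase cassette into the chromosome too? That clone would pass PCR for the insert, or even a vector-insert junction, yet have no replicating plasmid and perhaps yield less enzyme. Any primer pair within the construct tells you only that its target is somewhere in the cell. Your stock label claims a free plasmid, so that is what the test must recover.

Whether backbone really remains is a question answered by limited experimental evidence on WB800N, beyond what its genotype lets you infer. It does carry chromosomal bla and ColE1 sequence, as your stock primers should show for bla on untransformed cells. The frequency of integration and its cost in yield are uncertain.

Keep the transformation and restreaks, but confirm by miniprep instead of bla PCR, first treating cells with 1 mg/mL lysozyme for 30 minutes at 37 °C. Compare uncut and digested DNA with your original plasmid and a preparation from the untransformed host. To avoid the risk of banking a plasmid-free integrant, freeze and induce two clones that show free plasmid with every expected fragment.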